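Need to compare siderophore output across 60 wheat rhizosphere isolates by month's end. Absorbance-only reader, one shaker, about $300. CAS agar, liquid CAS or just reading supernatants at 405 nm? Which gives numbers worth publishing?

Use liquid CAS, which is quantitative, widely accepted and detects most siderophore classes. Agar halos are only semiquantitative, and the detergent inhibits many Gram-positives. Absorbance at 405 nm mainly reports pyoverdine, so it is the best choice only for fluorescent pseudomonads. CAS reagents and plates should roughly fit your budget, but price the standard first.

1. Pilot six varied isolates in iron-poor medium, such as MM9 with glucose and deferrated casamino acids, sampling at 24, 48 and 72 hours to choose a harvest time. Avoid citrate and high phosphate, which decolorize CAS, and use new plastic or acid-washed glass.

2. Inoculate washed cells at OD600 0.02 into 5 mL in loosely capped 50 mL tubes, and shake at 28 °C and 200 rpm. Run three independent rounds, splitting them into randomized batches if space is short. Include uninoculated medium and a known producer in each.

3. Record OD600, then centrifuge at about 10,000 g for five minutes. You can freeze the supernatants at -20 °C and assay them together with one batch of reagent.

4. Mix 100 µL supernatant with 100 µL Schwyn and Neilands CAS solution containing the sulfosalicylic acid shuttle. Read duplicate wells at 630 nm after a fixed time, such as 60 minutes in the dark.

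5. Calculate percent siderophore units as 100 × (Ar − As)/Ar, where Ar is medium plus CAS and As is the sample. Dilute anything above about 60% in medium and repeat, because saturation makes strong producers look identical.

6. Include a deferoxamine curve, roughly 0 to 50 µM in medium, and use its linear portion. Report deferoxamine equivalents both per volume and per OD, with independent cultures as your replicates.

If the standard is too expensive, percent units at a common dilution are also publishable. Use dry weight for clumping isolates, and try a CAS overlay on solid medium for any that won't grow in your broth, so they aren't wrongly scored as negative.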